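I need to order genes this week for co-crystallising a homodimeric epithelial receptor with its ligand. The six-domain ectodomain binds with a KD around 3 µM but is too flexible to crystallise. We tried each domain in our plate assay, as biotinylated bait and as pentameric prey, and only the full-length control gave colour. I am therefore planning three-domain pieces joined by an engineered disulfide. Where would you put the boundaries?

Run all six single domains by surface plasmon resonance (SPR) before choosing any boundaries. An isolated domain can give no colour in either orientation yet retain roughly full affinity on a chip, so you may already own the compact fragment you need.

Immobilise about 150 response units of tag-only control on streptavidin, and equimolar amounts of each bait and the full ectodomain. Pass freshly gel-filtered monomeric ligand over them at 0.3 to 30 µM and 20 µl/min. After subtracting the control, fit plateau response against concentration with R = Rmax × C / (KD + C).

If a domain binds specifically, saturates and approaches the intact KD, verify it with a second preparation and design around it. Check that the complex also forms in solution, because binding on a chip does not show that dimerisation is dispensable.

There is little evidence on how often this works. If everything stays negative at higher density too, assess folding and oligomeric state, and then order adjacent pairs and your disulfide-linked dimers.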